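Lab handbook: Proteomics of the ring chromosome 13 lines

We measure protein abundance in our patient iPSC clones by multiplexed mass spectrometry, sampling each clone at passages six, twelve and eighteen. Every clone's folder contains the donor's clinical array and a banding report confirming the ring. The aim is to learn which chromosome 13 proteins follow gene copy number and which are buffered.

1. **Split every harvest into a protein pellet and a DNA pellet.** This is the essential step. Rings can break and rearrange after sister chromatid exchange, even when donor cells were stable and all metaphases retain a ring. The folder therefore cannot tell you the current dosage.
2. **Run a SNP copy-number array on each DNA sample.** Compare each with the donor profile, because clones change independently and can do so between passages.
3. **Calculate mean copies as C = 2 × 2^L, where L is the segment's log2 ratio.** Calibrate against known regions, since arrays compress signals.
4. **Assign one or two copies only when C fits within noise.** Mixed cultures give intermediate values, which you should model continuously or omit. Flag gains separately.
5. **Check heterozygosity and the other chromosomes.** Two entirely homozygous copies indicate that a duplicated normal homologue replaced the ring, which could masquerade as protein buffering. Trisomy 12 or 17 can also arise.
6. **Follow the matched array when banding disagrees.** Banding samples only dividing cells, whereas the lysate represents the whole culture.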